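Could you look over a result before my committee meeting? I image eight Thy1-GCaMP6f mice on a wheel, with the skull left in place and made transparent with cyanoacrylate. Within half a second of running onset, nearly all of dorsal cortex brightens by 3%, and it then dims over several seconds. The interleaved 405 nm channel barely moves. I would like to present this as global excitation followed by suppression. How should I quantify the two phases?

What catches my eye is that you are imaging through bone. In that preparation, running can give this same rise and fall in mice with no calcium sensor, because changing blood volume alters light absorption by up to a few percent. Your quiet 405 nm channel does not exclude it, as that wavelength can miss changes affecting GFP.

First, record GFP-only mice with matching expression, glue, optics and wheel. Run both cohorts through one pipeline, taking ΔF/F = (F − F0)/F0 with F0 from the preceding rest. Compare each region at similar speeds, in one early and one late window. If your correction works, GFP will be flat in both. Estimate GCaMP minus GFP, resampling animals and then onsets, and claim only phases that clearly exceed the control.

If you can, add glass-window animals to both cohorts. Expect glass to remove most of the fast artifact while the slow dimming stays.

Tell your committee that real activation is likely, but that its size, timing and spread, and any suppression, are still unestablished.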